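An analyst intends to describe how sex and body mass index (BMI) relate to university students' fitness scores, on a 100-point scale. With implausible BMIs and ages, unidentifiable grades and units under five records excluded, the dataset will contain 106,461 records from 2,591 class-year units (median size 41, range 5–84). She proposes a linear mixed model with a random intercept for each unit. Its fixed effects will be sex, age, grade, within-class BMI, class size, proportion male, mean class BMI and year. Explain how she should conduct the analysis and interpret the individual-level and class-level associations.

Let's put students inside class-year units and split BMI into two pieces: the unit mean and each student's deviation from it. We first fit an empty model to partition the variance, then add individual and class predictors, treating grade and year as categories.

Could small units distort the class results? A mean from five records is noisy, but with a median of 41 and 2,591 units, that should matter little. Students may also recur across years, which could understate standard errors, so we add a student intercept if identifiers allow, or cluster by class across years. That should mainly affect the intervals.

BMI's shape deserves more attention, because both thin and heavy students may score poorly. We check a curve and a sex interaction before summarising with one slope. If the score awards points for BMI, part of the association is built in, and we repeat the analysis without that component.

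We can then fit her model as proposed, using restricted maximum likelihood and reporting coefficients, intervals and variance components. The within-class BMI coefficient is the adjusted score difference between classmates one BMI unit apart. The mean BMI coefficient compares classes one unit apart, and subtracting the within-class coefficient gives the contextual association for students with the same personal BMI. The sex coefficient compares otherwise similar men and women, under any sex-specific scoring standards. Because sex is uncentred, proportion male is already a contextual coefficient, best reported per ten percentage points. These are descriptive associations and do not establish peer effects.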